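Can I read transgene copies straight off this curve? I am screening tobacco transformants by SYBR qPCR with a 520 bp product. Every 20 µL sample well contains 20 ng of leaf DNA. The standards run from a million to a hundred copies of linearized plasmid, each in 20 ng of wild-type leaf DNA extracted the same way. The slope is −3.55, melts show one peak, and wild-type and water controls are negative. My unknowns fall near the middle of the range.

Cq values like yours record how many cycles a target needs to reach a fixed fluorescence, which depends on both its starting amount and its amplification efficiency. A standard curve therefore transfers to unknowns when both amplify alike.

With long SYBR products, that can fail if the plasmid is diluted in plain water or buffer. Those nearly DNA-free wells may amplify poorly and make DNA-rich samples read too high. However, each of your standards contains 20 ng of tobacco DNA, just as your samples do. All sit at about 1 ng/µL, so there is no gap in total DNA, and adding carrier would have nothing to correct.

Go ahead with the usual calculation. Use one threshold across the plate, fit Cq = slope × log10(copies) + intercept, and calculate each unknown as 10^((Cq − intercept)/slope). Your slope corresponds to about 91% efficiency. Average the replicates and, for copies per genome, normalize to an endogenous gene of known copy number. Keep the wild-type and water controls on every plate.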